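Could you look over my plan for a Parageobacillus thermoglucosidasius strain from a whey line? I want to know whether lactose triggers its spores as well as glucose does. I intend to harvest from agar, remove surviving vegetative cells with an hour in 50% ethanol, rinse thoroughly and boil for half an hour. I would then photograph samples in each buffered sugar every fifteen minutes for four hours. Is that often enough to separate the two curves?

Germination counts for Parageobacillus depend on everything done to the spores beforehand, including the cleanup. Ethanol activates them, and so does boiling, but boiling after ethanol all but abolishes their response to both sugars. Rinsing does not prevent this. You would probably get two flat curves at 5% or less, however often you sampled. Here is what I would do.

1. Grow three independent spore batches at 55 °C for four days. A harvest on day one or two, or a 5 °C shift, can remove the response, and week-old cultures can yield spores that ignore lactose.

2. Wash each batch in water and divide it in four. Leave one part untreated, expecting little response. Give the second 50% ethanol for one hour at 25 °C and four water washes. Hold the third at 100 °C for 30 minutes and cool it on ice. Give the fourth ethanol, washes and then heat, purely as a control.

3. Incubate every part at 55 °C in buffer with and without 100 mM glucose, which is usually the stronger trigger.

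4. Classify 100–150 spores under phase contrast at the start and after four hours. Both dark and grey spores count as germinated. For a fraction p among n spores, give the standard error as √[p(1−p)/n]. Treat values under about 5% as below quantification.

5. Spread any unresponsive sample on rich agar, since spores that ignore buffered sugar may still form colonies.

6. Adopt one single treatment that worked and use it for both sugars. Only then spend time on the fifteen-minute series.

This behaviour is known from only a few strains, and its mechanism is unproven. Do not assume that gentler heating or reversing the order avoids it. The split in step 2 will show how your own strain behaves.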